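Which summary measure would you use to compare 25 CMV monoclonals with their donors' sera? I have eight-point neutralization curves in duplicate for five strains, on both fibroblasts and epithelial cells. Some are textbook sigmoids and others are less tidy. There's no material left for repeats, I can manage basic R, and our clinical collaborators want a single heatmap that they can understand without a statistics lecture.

I'd use area under the curve, scaled and labeled as "average % neutralization across the tested range". It needs no curve fit, so plateaus and untidy curves still get a value where an IC50 would be missing or unstable.

Normalize to each plate's controls, average the duplicates and sort by increasing concentration. With x as log10 concentration (or minus log10 of the serum dilution factor) and y as percent neutralization, use `sum(diff(x) * (head(y, -1) + tail(y, -1)) / 2) / diff(range(x))`. Use one common range for all monoclonals and another for all sera, and plot the curves first to catch failed wells.

In pheatmap, group antibodies in rows under their donor's serum, with the five strains in two column blocks, one per cell type. Keep those separate because pentamer-specific antibodies can be very potent on epithelial cells yet inactive on fibroblasts. Turn clustering off and use white to dark blue for 0 to 100, showing negative scores as zero and missing data in gray.

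Tell your collaborators that darker means stronger, but to compare sera with monoclonals by pattern only, since their dose units differ. An antibody that plateaus below 50% will look pale but may still share the serum's specificity, provided its pattern matches and its inhibition exceeds your negative controls' scatter. If they want familiar potency figures, add a supplementary table of IC50s for the curves that clearly cross 50%, with maximum inhibition for every curve.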